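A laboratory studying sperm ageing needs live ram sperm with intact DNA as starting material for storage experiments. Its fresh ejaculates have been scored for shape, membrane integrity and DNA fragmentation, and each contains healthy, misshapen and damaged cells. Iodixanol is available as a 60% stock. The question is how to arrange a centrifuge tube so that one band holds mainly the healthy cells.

A cell's sedimentation velocity is proportional to its density minus that of the medium. An interface therefore gathers every cell whose density lies between those of its two layers. It follows that separating two populations requires a layer of intermediate density.

Take stallion values as a provisional model. Good sperm mostly span 1.110–1.163 g/ml, or 20–30% iodixanol. Dead and fragmented sperm concentrate at 1.163–1.215 g/ml, or 30–40%. A 20%/40% step spans both ranges and pools them. Loading within 40% should also fail, since both rise. At 30%, however, good cells rise and damaged cells sink, leaving 40% to serve only as a cushion.

Hence, combine equal volumes of extended semen and stock, since 60%/2 = 30%. Sandwich 2 ml between 2 ml each of 40% and 20%, spin for 20 minutes at 1,000 × g, and harvest the 20%/30% boundary.

Ram densities must be measured before relying on this. Try single layers of 20–60%, choosing the lowest at which passage plateaus as the cushion. Then vary the lighter layers until viability, fragmentation, motility and morphology show that the healthy cells are bracketed.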